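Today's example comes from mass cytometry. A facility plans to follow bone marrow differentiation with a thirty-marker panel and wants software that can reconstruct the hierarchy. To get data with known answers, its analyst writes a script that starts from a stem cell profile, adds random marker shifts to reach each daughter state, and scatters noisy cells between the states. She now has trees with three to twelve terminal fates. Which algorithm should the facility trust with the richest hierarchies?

Most of us would plot accuracy against the number of fates and pick the flattest curve. The flaw is that the test material can worsen along that same axis. A random shift can carry a daughter state back towards an earlier lineage, and every added branch offers more opportunities. Algorithms then jump between unrelated segments. We call that a short-circuit, and because algorithms differ greatly in tolerating it, it can decide your winner.

So examine the geometry before any scores. Colour the cells by their true branch. Connect each to its nearest neighbours, and ask what proportion of connections join branches that never meet at a branchpoint. Ask this of the normalized markers and of each projection. Trouble in all of them implicates the script, while trouble in a single projection implicates that projection. Allow more dimensions as branching grows, and see whether your answer changes.

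Now draw two graphs: that proportion against bifurcation count, and accuracy against that proportion at each count. Use them to choose the levels where false connections are rare. Those levels carry your main comparison, and you present the others apart. This is the step to remember.

Then do it all again with a generator built on different principles, giving each branch the same number of cells at every level.

For scoring, use normalized mutual information on branch membership. Along the longest true lineage, count correctly ordered cell pairs, C, and reversed pairs, D, and compute gamma as (C − D)/(C + D). Trust an advantage that persists on well-separated trees from both generators.

I should add that the evidence here is limited and comes from RNA simulations, and the neighbour measure is unvalidated. Your own graphs must show how much this matters for your panel. And if converging cell states are your subject, keep the overlapping trees.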